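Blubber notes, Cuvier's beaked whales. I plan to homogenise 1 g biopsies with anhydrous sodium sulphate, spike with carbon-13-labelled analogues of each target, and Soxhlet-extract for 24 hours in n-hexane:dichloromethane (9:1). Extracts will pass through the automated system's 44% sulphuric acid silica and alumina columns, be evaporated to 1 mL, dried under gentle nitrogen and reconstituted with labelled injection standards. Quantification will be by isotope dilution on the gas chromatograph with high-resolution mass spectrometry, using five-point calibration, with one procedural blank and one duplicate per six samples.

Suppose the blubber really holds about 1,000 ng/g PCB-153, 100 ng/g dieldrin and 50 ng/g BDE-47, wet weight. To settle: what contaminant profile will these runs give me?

The mass spectrometer responds to intact molecules arriving at the expected retention time and exact mass, and concentration comes from their ratio to the labelled analogue. That ratio corrects for partial losses, provided enough of both forms survives to be measured.

PCB-153 and BDE-47 extract well and tolerate sulphuric acid. Dieldrin also extracts, but it contains an epoxide, which concentrated acid attacks to give products that are retained or no longer detected as dieldrin. A 44% acid silica bed large enough to handle a gram of blubber is likely to remove nearly all of it, together with its carbon-13 analogue. Isotope dilution could accommodate even a substantial loss, but near-total destruction leaves no usable ratio.

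The native dieldrin trace would therefore resemble that of an uncontaminated whale. The distinguishing evidence is the label: true absence leaves a healthy labelled peak, whereas destruction removes both. Calibration solutions and injection standards bypass cleanup and would look normal, while duplicates would agree on the misleading non-detect.

Beaked whale blubber is also rich in wax esters, and any breakthrough could suppress signals or shift retention times. With columns rated for this lipid load, the residue is unlikely to obscure PCB-153 or BDE-47 at these concentrations, and their co-eluting labels correct moderate suppression.

The expected profile is about 1,000 ng/g PCB-153 and 50 ng/g BDE-47 wet weight, with dieldrin undetected or unquantifiable despite the 100 ng/g present. Dieldrin should be reported as not determined because of failed surrogate recovery. To measure it, the spiked extract should be split before acid treatment, with one portion cleaned by gel permeation chromatography and Florisil, using an eluent polar enough to recover dieldrin and confirming recovery in spiked blubber.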